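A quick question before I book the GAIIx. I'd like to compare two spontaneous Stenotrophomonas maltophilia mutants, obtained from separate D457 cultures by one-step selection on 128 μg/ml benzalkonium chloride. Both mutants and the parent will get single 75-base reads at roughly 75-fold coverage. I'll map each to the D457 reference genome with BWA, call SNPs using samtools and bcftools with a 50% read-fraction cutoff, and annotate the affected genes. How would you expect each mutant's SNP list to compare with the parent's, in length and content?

I'd expect three short, nearly identical lists, with each mutant carrying the parent's calls plus perhaps one or a few of its own.

You're mapping D457 to its own reference, so the background should be small, and one selection step leaves little time to collect passenger mutations. Could the extra calls just be errors or pre-existing variants? At 75-fold coverage, random errors will essentially never reach half the reads. Systematic mapping errors and differences between your stock and the reference should also appear in the parent, which you're sequencing the same way, so they drop out on comparison.

What remains are your resistance candidates. I'd look first at efflux regulation, such as smeT, the repressor of smeDEF. Since the mutants came from separate cultures, they may well have different changes in the same gene or pathway. One could even have no extra SNP if its mutation is an indel or an insertion sequence. The design suits the question, so go ahead and book the run.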